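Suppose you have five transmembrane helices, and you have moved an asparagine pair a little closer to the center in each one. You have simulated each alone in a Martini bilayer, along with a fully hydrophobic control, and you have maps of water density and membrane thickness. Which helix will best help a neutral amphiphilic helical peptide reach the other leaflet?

You may want the wettest helix, but hydration peaks at intermediate depth. Central residues ease crossing by depleting lipid tails without admitting water, so your maps can mislead you. Average the number of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane vertically. Rank by the loss relative to your control, minding replica errors, and count nearby water to settle close calls. Other labs report mixed results, so test your favorites against the wettest design with free-energy calculations.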